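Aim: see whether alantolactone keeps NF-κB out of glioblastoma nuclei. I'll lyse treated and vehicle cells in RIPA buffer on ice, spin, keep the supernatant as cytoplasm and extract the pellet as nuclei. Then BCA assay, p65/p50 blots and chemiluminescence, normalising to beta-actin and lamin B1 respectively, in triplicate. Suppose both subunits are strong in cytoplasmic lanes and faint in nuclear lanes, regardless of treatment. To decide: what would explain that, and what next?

Let's imagine we conclude that alantolactone has no effect, with tidy actin and lamin bands, and we turn out to be wrong. Working backwards, the blot reports what was in each tube, and the BCA assay only equalises loading. Neither tells us whether the nuclei were intact when we spun them.

That takes us to the RIPA buffer. Its mixture of nonionic detergent, deoxycholate and SDS is designed for whole-cell extraction, and it disrupts nuclei even on ice. Nuclear p65 and p50 are largely extractable, so they join the supernatant. The pellet keeps mainly chromatin, lamina and other insoluble material. We can therefore see good lamin B1 in the pellet and good actin in the supernatant after losing most of the nuclear NF-κB. Slight cross-contamination would merely blur a difference, but here we expect enough transfer to erase it.

Could the pattern instead be biological? Unstimulated cells hold much of their NF-κB in the cytoplasm, leaving little nuclear signal for a drug to reduce. That is plausible, although glioblastoma lines often have some constitutive activity. But RIPA would give this pattern with either high or low nuclear NF-κB, so we can't distinguish them.

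The likeliest explanation is that our "cytoplasm" is nearly a whole-cell lysate and our "nuclei" are extracted residue, so the result says nothing about translocation. We should swell the cells in hypotonic buffer, lyse briefly with a little NP-40, pellet and wash the intact nuclei, and only then extract them with high salt or RIPA plus sonication. We should probe both fractions for tubulin, lamin B1 and a readily extractable nuclear protein such as Sp1, which can reveal leakage that lamin misses. Finally, we add a short TNF-α stimulation, with and without alantolactone pretreatment, to show that we can detect nuclear entry, and confirm with p65 immunofluorescence.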